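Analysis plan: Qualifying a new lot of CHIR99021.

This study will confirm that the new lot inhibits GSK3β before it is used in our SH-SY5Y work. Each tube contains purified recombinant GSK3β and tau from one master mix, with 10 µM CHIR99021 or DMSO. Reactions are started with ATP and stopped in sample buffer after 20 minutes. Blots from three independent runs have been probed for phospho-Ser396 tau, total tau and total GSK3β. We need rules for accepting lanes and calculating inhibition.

Lane acceptance: Total GSK3β will be required to match between drug and vehicle lanes, within the variation of replicate vehicle reactions. That requirement would be unsafe in living cells, where prolonged CHIR99021 exposure, such as 10 µM for 24 hours in SH-SY5Y, can lower the protein and thereby inflate its phospho-Ser9/total ratio. These tubes hold a fixed amount of purified enzyme, with no cellular machinery to make or remove it. The ordinary input check therefore applies. A weak GSK3β band will be treated as a pipetting, handling or transfer fault, and that sample will be rerun.

Calculation: Using background-subtracted signals within the linear range, we will divide phospho-tau by total tau in each lane. Percent inhibition will be calculated within each run as 100 × (1 − drug ratio/vehicle ratio).

Decision and reporting: The lot will be accepted as active if tau phosphorylation falls in every run by more than the variation among vehicle reactions, with comparable enzyme and substrate inputs. We will report each run's value, the mean and the standard deviation, together with the uncropped blots.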